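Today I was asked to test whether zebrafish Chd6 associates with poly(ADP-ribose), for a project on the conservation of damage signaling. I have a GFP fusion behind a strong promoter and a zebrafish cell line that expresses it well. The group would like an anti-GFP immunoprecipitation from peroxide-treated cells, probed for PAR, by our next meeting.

A quick blank blot could have me reporting that the fish protein ignores PAR when the cells had simply made too little. In human cells, surplus CHD6 sharply lowers PAR induction, and blocking PARG cannot rescue polymer that never formed. I don't know whether the fish version does this.

My first blot must therefore be of total PAR. I'll give fusion and GFP-only cultures 5 µM PARG inhibitor for an hour, with or without 1 mM peroxide. Comparable induction would justify the immunoprecipitation.

If the fusion flattens the response, I'll provide the polymer myself. I'll coat streptavidin-agarose with biotin-PAR, quench with free biotin and wash. Then I'll rotate 5 µL of beads for two hours at 4°C with 2 mg of extract from unstressed cells, prepared with protease, PARP and PARG inhibitors. After washing, I'll blot inputs and eluates for GFP.

Biotin-only beads and the GFP-only eluates must be clean, and GFP-CHD4 must bind before a negative means anything. Even then, I'll call a positive an association, since another protein could bridge it.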